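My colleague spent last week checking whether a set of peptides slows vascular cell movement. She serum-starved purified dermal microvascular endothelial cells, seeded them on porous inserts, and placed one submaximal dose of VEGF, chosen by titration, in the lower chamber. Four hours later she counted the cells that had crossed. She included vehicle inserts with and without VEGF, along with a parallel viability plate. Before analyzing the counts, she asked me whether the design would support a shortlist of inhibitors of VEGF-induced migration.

The detail that matters is that these are purified endothelial cells crossing a membrane within hours. No tissue is differentiating or assembling, and the stimulus of interest is the one she put in the lower chamber.

I would have asked for more had she been growing networks from pluripotent stem cell spheroids in hydrogel. Those mixed cultures vascularize from within when left unsupplemented and sprout outward more when given VEGF and FGF2. The final amount of vessel is similar, yet a drug can wreck one network and leave the other standing, so every compound needs both media. Her inserts have no such second route to a network, and her one titrated dose is appropriate.

She should analyze the experiment as usual. Within each run, she should subtract the mean count without VEGF from all counts, then divide each peptide's corrected count by that of the VEGF vehicle control. Peptides that reduce this ratio across independent runs without reducing viability belong on the shortlist. A dilution series can then establish their potency.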